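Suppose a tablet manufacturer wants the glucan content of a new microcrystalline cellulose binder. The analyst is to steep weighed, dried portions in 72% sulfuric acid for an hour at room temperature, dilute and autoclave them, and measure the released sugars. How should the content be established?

Some cellulose survives this treatment undissolved, making glucan read low. This is known for one batch of Emcocel HD90, whereas Avicel PH-101 hydrolyses almost completely. Run Avicel alongside, centrifuge, and inspect for residue. Compare total sugars (hexoses × 0.90, pentoses × 0.88) with dry mass before normalising, which hides losses. If there is no pellet and recovery matches Avicel's within scatter, accept the result. Otherwise, ball-mill the binder and swell it for four hours. Adopt that treatment if glucose rises without loss of other sugars, and report any mass still missing.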